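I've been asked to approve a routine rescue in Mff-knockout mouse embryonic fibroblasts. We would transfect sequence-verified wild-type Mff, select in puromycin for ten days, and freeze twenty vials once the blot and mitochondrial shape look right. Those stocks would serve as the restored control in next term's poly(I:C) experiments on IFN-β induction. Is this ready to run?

I notice that nothing before the freezer tests the job these cells are meant to do. Whenever a test covers only some of a function's needs, whatever lacks the others slips through. It reminds me of Pseudomonas mutants that clear milk agar convincingly but grow poorly alone on milk protein, because they lack a second enzyme that the clearing doesn't report.

Our blot and images could be just as convincing, while saying nothing about MAVS signalling. We could bank twenty vials labelled "rescued", then spend months distrusting the knockout when they fail to respond.

And with Mff there is a specific reason to expect that. Stable wild-type expression can leave IFN-β near the knockout level, probably because serine 146, the AMPK site, becomes excessively phosphorylated. That form still drives fission.

So I won't approve it yet. I'll ask for transient expression, with 1 µg/mL low-molecular-weight poly(I:C) transfected about 24 hours later into well-fed cells. We'll compare phosphorylated to total Mff against parental cells, and require eight-hour IFN-β mRNA above the empty-vector knockout. If frozen stocks are essential, we'll make them with non-phosphorylatable S146A, note that it largely escapes AMPK regulation, and test their interferon response before banking them.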